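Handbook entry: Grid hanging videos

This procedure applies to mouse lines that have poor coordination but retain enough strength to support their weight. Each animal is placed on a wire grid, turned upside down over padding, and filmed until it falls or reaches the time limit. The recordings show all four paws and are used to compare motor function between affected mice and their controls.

Treat hanging by the forelimbs as a provisional sign of good function, and keep it out of error totals.

1. Count hindlimb releases with the forepaws holding, blind to group. Healthy mice can do this far more often, so penalising it can reverse the ranking.
2. Count and time pauses, starting with a one-second minimum. Ataxic mice tend to stay attached and stop, often for under three seconds.
3. Report both alongside fall latency, which may look normal despite ataxia.
4. Confirm the direction against beam walking within each genotype, because the evidence is limited.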